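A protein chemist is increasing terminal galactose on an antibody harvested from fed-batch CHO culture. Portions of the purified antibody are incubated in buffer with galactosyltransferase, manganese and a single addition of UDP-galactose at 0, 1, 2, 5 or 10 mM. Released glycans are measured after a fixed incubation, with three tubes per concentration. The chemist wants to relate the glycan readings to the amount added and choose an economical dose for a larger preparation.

In fed cultures, test sugar T accompanies glucose G, so its share is T/(T + G). Small boluses leave that share low, which may explain why replacing glucose can reveal effects they miss. Experience is inconsistent, and culture users should compare both regimens at equal dose and timing.

These tubes contain neither cells nor a glucose feed. The donor reaches the enzyme directly, so with other conditions fixed, conversion depends on its concentration. Plot galactosylation minus the zero-donor value against added UDP-galactose as usual, and choose the lowest concentration that meets the target.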